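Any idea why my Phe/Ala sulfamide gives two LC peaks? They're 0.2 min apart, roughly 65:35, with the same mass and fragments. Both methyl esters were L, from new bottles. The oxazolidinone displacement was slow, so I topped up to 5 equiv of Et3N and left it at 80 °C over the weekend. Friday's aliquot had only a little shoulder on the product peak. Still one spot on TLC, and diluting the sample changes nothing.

You have most likely epimerised one or both alpha centres, and the two peaks are diastereomers. A weekend at 80 °C with 5 equivalents of triethylamine can do that, probably by reversible deprotonation, and Friday's shoulder growing to 35% points to the reaction conditions. Diastereomers would share the mass and fragments, and often run together on TLC.

To confirm it, take a carbon and a proton spectrum and look for doubled alanine methyl, methyl ester and alpha signals at about 65:35. For a firm assignment, make a little from D-alanine methyl ester by the route below and co-inject it. Its main peak should match your minor one on an achiral column, whichever centre inverted.

Friday's shoulder suggests that the hot displacement may never be completely clean for this pair, so I would switch to the sulfamoyl chloride, which never combines heat with base:

1. Heat the alanine ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride and no base for 24 hours, between 60 °C and reflux. Trap the acidic gases.
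2. Evaporate, stir with ether, filter and concentrate.
3. Combine the crude chloride with 1.1 equivalents of the phenylalanine ester hydrochloride in dichloromethane at 0 °C, then slowly add about 2.1 equivalents of triethylamine. Stir for 30 minutes at room temperature and wash with 1 M HCl. Check the crude by LC, since this route also needs verifying for your pair.

If you must use the oxazolidinone, take 1.2 to 1.5 equivalents of freshly free-based amino ester with no more than 1 equivalent of triethylamine, at 0.3 to 0.5 M and 50 to 60 °C. Check by LC every few hours and stop when the shoulder appears, even if starting material remains. That is much easier to remove than the epimer.

You may be able to rescue this batch by preparative HPLC with a shallow gradient, or by recrystallisation if it is a solid. Get it away from the base first. Check the isolated major peak by chiral HPLC too, because inversion at both centres gives the D,D enantiomer, which hides under L,L on an ordinary column. If it is going into an assay, I would remake it and keep this mixture as an LC reference.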